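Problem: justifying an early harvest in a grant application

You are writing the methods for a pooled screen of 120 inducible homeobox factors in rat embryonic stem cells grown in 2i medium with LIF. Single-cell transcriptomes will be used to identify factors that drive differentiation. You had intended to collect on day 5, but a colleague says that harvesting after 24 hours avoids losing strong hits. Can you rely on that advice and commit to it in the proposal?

Propose a 24-hour main harvest, conditional on a short pilot in your rat cells.

The advice holds for mouse embryonic stem cells in serum and LIF. Many potent factors shift expression there within a day, and some subsequently dwindle through poorer net growth and greater cell death, probably as a consequence of differentiating. Waiting until day 3 or 5 gives fewer hits, even while most of the library can still be found. Changing the species, medium and library could alter both how quickly cells respond and how quickly they are lost.

For the pilot, specify two or three strong lines and one weak line, each grown with and without inducer in your 2i medium. Measure viable cell numbers and several pluripotency and lineage markers at 24 and 72 hours.

State that you will report cell counts with each factor's distance from controls, and individually retest early hits that drop out. Then commit to this rule: if markers respond by 24 hours and strong lines lag by 72, harvest mainly on day 1, with a later sample for slow responses; otherwise, retain day 5.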